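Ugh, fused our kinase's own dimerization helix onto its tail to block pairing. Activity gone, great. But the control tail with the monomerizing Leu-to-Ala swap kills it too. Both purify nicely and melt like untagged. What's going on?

My best bet is that your control helix still binds. In a symmetric dimer the swap damages both partners, but your mutant tail faces an intact site, and tethering can put its local concentration in the millimolar range. Normal melts argue against misfolding, leaving these causes, likeliest first:

1. The mutation is too mild. Scramble the tail helix, keeping its composition and linker but breaking up the hydrophobic face. Activity matching untagged kinase under identical assay conditions supports a specific block. A second option is replacing two or three core residues with Asp or Glu, in the tail copy only.
2. Any tail there interferes, perhaps by disturbing a regulatory C terminus or blocking substrate. If the scramble inhibits, test another scramble and a Gly-Ser tail of equal length. If those also kill activity, lengthen the linker or move the helix to the N terminus.
3. The helix sticks elsewhere on the kinase. Suspect this if the protein is inactive but still dimeric while the Gly-Ser version works, and trim the helix or make its outer face more polar.

The quickest check is SEC-MALS on untagged kinase and both existing fusions, at a concentration where untagged is dimeric. Two monomeric fusions support the first explanation, while a dimeric, dead control points to the others.

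Put a TEV site in the new linkers, since recovery after cutting shows the kinase itself is sound. If no control separates the effects, mutate the native helix or compete with free helix peptide. Until then, don't attribute the lost activity to blocked pairing.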